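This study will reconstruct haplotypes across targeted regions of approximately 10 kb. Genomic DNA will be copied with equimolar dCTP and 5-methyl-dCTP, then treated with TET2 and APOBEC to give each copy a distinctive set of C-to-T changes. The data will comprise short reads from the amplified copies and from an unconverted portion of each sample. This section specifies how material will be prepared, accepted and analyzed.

The conventional choice would be to amplify with unmodified dNTPs, but converted templates of this size may then produce too little full-length DNA to analyze. We will therefore supply 5-methyl-dCTP during post-conversion PCR as well as during initial copying. Its presence can permit efficient amplification while retaining each molecule's pattern.

Reactions will initially contain dCTP and 5-methyl-dCTP at 100 µM each and the remaining dNTPs at 200 µM each, with a compatible, uracil-tolerant long-range polymerase. Because the effect has not been quantified or shown to generalize, each target will be piloted with and without the additive. Gel samples taken between 15 and 30 cycles will determine the minimum adequate cycle number. Low yield will prompt adjustment of the methylated fraction, followed by extension temperature.

Accepted assemblies will show approximately 40–60% cytosine conversion and at least 100-fold coverage per template. Distinct patterns will define templates, and internal haplotype switches will identify chimeras for exclusion. Unconverted reads will restore the original bases, and each reported haplotype will rest on ten or more templates.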